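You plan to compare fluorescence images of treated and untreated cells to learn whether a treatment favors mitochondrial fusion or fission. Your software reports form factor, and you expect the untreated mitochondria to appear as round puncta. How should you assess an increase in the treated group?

Cause: Round puncta score near 1, the minimum of perimeter²/(4π × area). Elongation, buds and unresolved clusters each increase this value, so an increase alone does not establish fusion.

Action: Measure object length and area against controls from the same day, and view high-scoring objects with the treatment labels concealed. Longer, smooth tubules support elongation. Small budded or dumbbell shapes among smaller fragments support fission. State the result as reduced circularity, and name either process only when both size and raw shape back it.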